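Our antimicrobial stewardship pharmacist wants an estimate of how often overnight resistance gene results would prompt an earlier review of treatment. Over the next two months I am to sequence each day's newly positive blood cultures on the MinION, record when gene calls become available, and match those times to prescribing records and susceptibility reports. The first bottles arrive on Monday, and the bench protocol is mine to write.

DNA from a positive bottle is usually about two thirds microbial already. Depleting human cells could therefore speed coverage only about 1.6-fold, whereas a contaminated extract could wipe out a night's gene calls and distort the pharmacist's estimate. My protocol will specify BiOstic extraction, with its inhibitor removal, on broth that has had no pretreatment. An A260/230 below 2.2 will trigger purification with 1.8× AMPure XP beads, and only extracts that pass will be pooled. Software will take out the human sequence before genes are called.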